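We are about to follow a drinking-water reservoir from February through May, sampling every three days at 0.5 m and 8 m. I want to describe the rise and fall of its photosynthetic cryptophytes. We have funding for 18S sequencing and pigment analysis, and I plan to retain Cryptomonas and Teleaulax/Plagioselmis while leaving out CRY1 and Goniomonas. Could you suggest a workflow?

Reads assigned to those photosynthetic genera apparently also come from cells without chloroplasts, which can dominate outside the bloom. Your exclusions would leave them in, so make plastid-scored counts your primary measurement.

On each trip, save Lugol-preserved water for settling-chamber counts and sizing of chloroplast-bearing cryptophytes. Treat a second portion with Lugol, formaldehyde and thiosulfate, capture it on a 0.8 µm filter within 24 hours, and freeze it.

Run separate CryptoB and CRY1 CARD-FISH hybridizations with DAPI, then inspect every labeled cell for chloroplast autofluorescence. Make sure the probes are specific and that control algae keep their fluorescence.

Your curve at each depth is the fraction of all eukaryotes that are plastidic cryptophytes, multiplied by eukaryotes per milliliter. Compare its peaks with your pigments, and show reads and aplastidic cells beside it. Keep counting through May, since no single conversion factor follows a changing mixture.

Support for this concern is still limited. Subtracting CRY1 from your aplastidic counts will indicate how much it matters in your reservoir.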